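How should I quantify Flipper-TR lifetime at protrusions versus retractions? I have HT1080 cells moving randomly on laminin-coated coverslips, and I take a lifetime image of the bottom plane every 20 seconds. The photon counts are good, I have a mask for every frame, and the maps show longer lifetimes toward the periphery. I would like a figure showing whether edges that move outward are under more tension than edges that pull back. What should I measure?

Most people would first draw a peripheral ring and subtract the cell centre. That exaggerates protrusive tension and makes retractions look taut too. Membrane adhering to glass has a lifetime roughly 0.25 ns shorter than unattached membrane, and the ring best captures the place where unattached membrane rises through your focal slice. You get an elevated strip 1–2 µm wide with or without actin activity. Your answer lies in what happens further in.

1. Keep recording the bottom plane, and add one about 3 µm above it. Segment the plasma membrane there to find the top-bottom difference in your own cells.
2. Use your masks to label sectors as advancing (above +0.2 µm/min), retracting (below −0.2 µm/min) or quiet.
3. For each class, average lifetime in distance bins extending at least 10 µm inward where the cell allows. A baseline at 5 µm would still be inside the gradient.
4. Image cells arrested with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. The point where their curve goes flat gives the strip's width.
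5. Compute Δτ(d) = τ_untreated(d) − τ_arrested(d) at each distance d. Match shapes carefully. This subtraction is established for micropatterned cells, so if yours match poorly, just leave the outer 2 µm out of your fits.
6. Plot slopes and absolute lifetimes inward of the strip for each class.

Expect a sustained, roughly linear drop behind advancing edges. Retracting edges should flatten early and average something like 0.15–0.3 ns lower. Quiet edges probably show little besides the strip, but that is an inference, so inspect yours and keep ruffling sectors separate, as they can sustain longer gradients.

Finally, confirm that arrest abolishes the long slope while sparing the strip and the top-bottom difference. CK-666 at 85 µM should lower lifetime and weaken the slope. Quoting actual tension would take a calibration in HT1080 cells.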